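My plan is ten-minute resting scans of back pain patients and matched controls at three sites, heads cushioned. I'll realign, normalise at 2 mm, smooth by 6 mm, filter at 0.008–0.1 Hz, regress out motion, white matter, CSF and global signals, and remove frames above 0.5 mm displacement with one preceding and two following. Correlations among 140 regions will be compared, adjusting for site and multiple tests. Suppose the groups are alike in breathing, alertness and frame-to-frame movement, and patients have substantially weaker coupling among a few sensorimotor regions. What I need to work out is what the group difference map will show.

What these correlations respond to is shared fluctuation in blood oxygenation signal, which can come from neural activity, breathing, drowsiness or head movement. So I ask what the map would show if the patients had no neural difference at all.

My first thought is that people in pain might fidget more, and movements below 0.5 mm survive censoring and can distort correlations. To create a group effect, though, that movement would have to differ systematically between groups, and here frame-to-frame movement is alike. Breathing and alertness are alike too, and site is adjusted for. Without a real difference, I would expect an essentially empty corrected map.

Could the processing hide or displace the real effect? Global signal regression can spread a group difference into other connections if the affected regions contribute much of the global signal. A few regions out of 140 should contribute little, so I would expect only slight shifts elsewhere, with the local deficit preserved. The filter retains the slow fluctuations of interest, and ten minutes should leave enough data after ordinary censoring losses.

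I therefore expect the map to show a focal set of weaker connections in patients among those sensorimotor regions, with little else surviving correction. With 9,730 connections tested, the most strongly affected should appear, given a reasonable sample size, while marginal ones may be missed. It would be fair to read this as reduced sensorimotor coupling associated with back pain.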